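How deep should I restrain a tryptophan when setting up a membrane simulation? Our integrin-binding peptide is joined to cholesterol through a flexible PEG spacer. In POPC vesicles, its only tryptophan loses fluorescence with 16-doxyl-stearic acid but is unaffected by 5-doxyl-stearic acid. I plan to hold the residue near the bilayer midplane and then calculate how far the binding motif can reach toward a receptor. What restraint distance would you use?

Leave out the restraint and first test whether water reaches the tryptophan. Your pattern supplies no distance. A buried residue usually responds to both probes, whereas 16-doxyl alone can quench a surface residue, probably by bending up to the interface. You could place yours 1–2 nm too deep and distort the calculated reach.

Titrate acrylamide with and without vesicles, exciting at 290 nm. Fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Burial sharply lowers the slope Ksv. Run untagged peptide too, since modest drops occur without binding.

Next, compare emission spectra. Burial usually brings a blue shift and brightening, while a peak near 350 nm favors exposure. Because free peptide also looks exposed, confirm binding through the 455/525 nm excitation ratio of di-8-ANEPPS-labeled vesicles, read at 670 nm. Verify that 5-doxyl was incorporated as well.

If the peptide is bound and accessible, start with cholesterol inserted and tryptophan at the headgroups. Start it buried only if strong protection and the spectra agree.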